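How can deleting a gene "in T cells" cause skin disease in a mouse with no T cells? I've been reading that the OX40-Cre driver also works in epidermis, for reasons unknown, so the skin loses the gene itself. More generally, an intervention follows its marker wherever that goes, while we credit only the cells we had in mind.

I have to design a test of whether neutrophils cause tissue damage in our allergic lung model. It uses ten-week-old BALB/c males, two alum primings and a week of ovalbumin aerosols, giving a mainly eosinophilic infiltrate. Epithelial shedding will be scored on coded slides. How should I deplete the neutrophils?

I'd reach for 1A8, but then Ly6G becomes my OX40 and eosinophils my epidermis. If losing them protected the airway, I'd wrongly convict neutrophils. Marrow transfers can separate skin from T cells, but both my suspects come from marrow, so I need a second depletion.

Anti-Ly6G isn't reliably confined to neutrophils in type 2 lung inflammation. Many eosinophils can express the antigen, and probably get removed for that reason. I'll try three 50 µg doses on alternate days and compare absolute counts with isotype mice, taking eosinophils as Siglec-F-positive, CD11b-positive, CD11c-low cells regardless of Ly6G. If they decline, the experiment gains an anti-CCR3 arm and its control. That arm must keep its neutrophils and lose at least as many eosinophils, and only if its damage is unchanged will I credit protection by 1A8 to neutrophil loss on this evidence.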